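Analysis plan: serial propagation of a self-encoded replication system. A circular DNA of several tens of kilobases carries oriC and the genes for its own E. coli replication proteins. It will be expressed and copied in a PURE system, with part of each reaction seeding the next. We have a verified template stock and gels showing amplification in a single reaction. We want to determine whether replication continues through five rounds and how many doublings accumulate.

The primary series will run in bulk with dextran. Smaller circles copy faster and use shared proteins, which makes droplets seem obligatory. However, such parasites must first form, probably through breakage and religation of the large circle. Limiting their formation can suffice for a short series.

1. We will identify expression shortages by supplying purified proteins in groups and then individually, starting with primase and single-stranded DNA-binding protein as suspects. Weak genes will receive translation-enhancing N-terminal tags or codon optimization. Confirmation will use the full circle, since small reporters can conceal shortages.

2. Inward-facing ter sites around oriC, Tus, RecG, RecJ and exonucleases I, III and V will limit aberrant products, although they do not alone prevent smaller byproducts.

3. Both the reaction and outer buffer will contain 8% (w/v) dextran 200,000 in every round. We will start with 50 pM template in 10 µl, dialyzed against 150 µl across a 6–8 kDa membrane, shaking for nine hours at 37°C. A dextran-free control will continue for at least three rounds because differences may emerge late.

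4. Aliquots will be diluted fivefold into replication buffer containing supercoiling and repair enzymes and RNase A, then held for 15 minutes at 37°C to finish intermediates. Full-length supercoiled DNA will be quantified against a dilution series on 0.5% agarose.

5. Fold amplification, F, will be supercoiled output divided by input. Each unpurified reaction will be diluted F-fold into fresh mix, and total doublings will be the sum of log2(F).

6. Success will require steady F without accumulating smaller bands. Final products will be sequenced to detect origin mutations.

Conclusions will apply only to the rounds tested. Support is limited to one dextran condition and short series, the mechanism is unproven, and gels can miss rare deletions. An extension may still require compartments.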